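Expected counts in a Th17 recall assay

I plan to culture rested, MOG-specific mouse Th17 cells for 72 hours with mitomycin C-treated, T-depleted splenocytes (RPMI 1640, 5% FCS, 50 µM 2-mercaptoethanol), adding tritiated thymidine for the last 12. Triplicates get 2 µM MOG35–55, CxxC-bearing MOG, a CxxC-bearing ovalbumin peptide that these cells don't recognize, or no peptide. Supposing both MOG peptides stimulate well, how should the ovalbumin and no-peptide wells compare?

Thymidine incorporation here mainly reports DNA synthesis by the Th17 cells. The splenocytes have been depleted of T cells and arrested with mitomycin C, so they present peptide while contributing few counts. Rested Th17 cells need recognition of their peptide on MHC class II to resume vigorous division, and neither the ovalbumin peptide nor medium alone supplies that signal.

Could the CxxC motif raise counts without being recognized? It is redox-active, and mouse lymphocytes grow better with added thiols, largely because these improve their cysteine supply. For that to matter, the cultures would have to be short of reducing support, and the peptide would have to add appreciably to it. At 2 µM, it supplies at most about 4 µM thiol from the motif, whereas every well already receives 50 µM 2-mercaptoethanol. That small addition will not substitute for a T cell receptor signal. Any local action of the motif at the immune synapse would also depend on the cognate contact that this peptide cannot establish.

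The strong responses to both MOG peptides would show that the cells are responsive and that the splenocytes can present antigen, making low control counts meaningful.

The ovalbumin and no-peptide wells should therefore give similarly low background counts, within triplicate scatter of each other. Expect a stimulation index of about 1 for the ovalbumin peptide, far below that for either MOG peptide.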